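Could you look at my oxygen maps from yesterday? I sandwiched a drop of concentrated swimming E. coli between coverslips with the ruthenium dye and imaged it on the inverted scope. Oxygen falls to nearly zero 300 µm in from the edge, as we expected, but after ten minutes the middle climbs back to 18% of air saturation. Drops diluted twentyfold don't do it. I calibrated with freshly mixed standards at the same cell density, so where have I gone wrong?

My best bet is that the middle is still anoxic and settled cells are dimming the dye. Without oxygen, E. coli in buffer stop swimming and sink, forming a scattering layer between your objective and the dye, and dimmer reads as more oxygen. Freshly mixed standards lack that layer, even at the same density. Your dilute drops probably keep enough oxygen to stay swimming.

Look at the radial profiles over time first. If the middle reads 18% while a ring around it stays near zero, it's an artefact, because oxygen can't cross that ring or come through the glass. Check in bright field for a dense core, then at high magnification for immotile cells on the bottom slip.

Take a transmitted image with every oxygen frame and outline the core each time, since it can shrink. Mask it, report it as inferred anoxic, and convert intensity only in the motile shell, where oxygen should fall to about zero at the core boundary. Flag any dense band at the air edge, since cells there also scatter light and can bind dye. A density correction from transmitted light may not rescue the core, because it averages over depth.

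If oxygen instead advances inwards and the middle remains the lowest point, the rebound may be real. Cells can migrate towards the edge, or respire less as they exhaust their energy source or acidify the drop. A nonmotile strain at the same density tests migration, and 20 mM lactate or succinate with 50 mM phosphate or MOPS at pH 7 tests the other two. Bleaching is less likely, but also reads as rising oxygen, and you can test it by keeping a fresh drop dark for fifteen minutes before taking one image.

To measure the core itself, try ratioing against an oxygen-insensitive reference dye, or put the sensor in a thin polystyrene film on the bottom coverslip, beneath the cells. Check either against a settled, anoxic sample. Lifetime imaging is less sensitive to scattering and is the best fallback if you can borrow a system.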